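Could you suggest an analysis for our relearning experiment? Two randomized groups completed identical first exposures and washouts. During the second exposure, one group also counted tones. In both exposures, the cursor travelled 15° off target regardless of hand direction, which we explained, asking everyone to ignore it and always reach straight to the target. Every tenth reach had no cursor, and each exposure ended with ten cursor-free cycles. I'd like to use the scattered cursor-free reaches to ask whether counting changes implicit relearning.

You can use those reaches as planned. Interleaved probes cause trouble when people aim away from the target during training and must suddenly stop for one trial. Some aiming may persist, making the condition with more strategy look as though it has more implicit adaptation. Your cursor's direction was independent of the hand, and participants knowingly reached for the target on every trial. There was no strategy to switch off.

1. Calculate hand angle at the same point in every reach. Subtract each participant's baseline bias for that target, and score movement away from the cursor as positive.

2. Apply your usual quality checks equally to both groups, including exclusions for incomplete movements or misunderstood instructions.

3. Plot the end of washout to confirm that both groups began the second exposure near baseline. Residual adaptation would shift their starting points.

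4. Fix early and late windows before looking at group differences. Since probes are sparse, make each window wide enough to contain several, and calculate one mean per person per window.

5. Compare the groups with two-sided tests and report confidence intervals. Early estimates tend to be noisy, so a wide interval there leaves the question open. Use a cluster permutation test for the full curves, shuffling group labels between participants.

6. Compare the closing cursor-free blocks as supporting evidence. Check that the preceding pauses were alike, because a minute's delay can remove about a quarter of adaptation.

Washout feedback can reduce later adaptation, which would matter if you attributed a drop between exposures to having seen the perturbation before. Your question compares two groups with the same washout, so that influence is already matched and you need no additional group.

You can interpret a reliable difference in the probes as an effect of counting on implicit recalibration during the second exposure.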